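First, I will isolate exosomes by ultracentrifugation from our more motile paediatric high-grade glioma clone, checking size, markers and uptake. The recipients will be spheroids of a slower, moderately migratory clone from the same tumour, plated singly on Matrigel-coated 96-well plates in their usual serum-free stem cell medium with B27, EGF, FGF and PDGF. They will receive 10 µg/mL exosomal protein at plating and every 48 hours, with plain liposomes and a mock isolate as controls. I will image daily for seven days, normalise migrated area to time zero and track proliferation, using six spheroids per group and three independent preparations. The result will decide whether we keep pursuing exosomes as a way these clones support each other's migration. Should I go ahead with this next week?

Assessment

The dose looks generous, since 10 µg/mL supplies a microgram of exosomal protein per hundred microlitres to a single spheroid. Vesicles will be degraded or stick to Matrigel, but redosing every 48 hours should maintain exposure. Medium proteins carried through ultracentrifugation are covered by the mock isolate, and tracking proliferation should help us separate growth from movement. None of that argues for delay.

The recipients, though, will be releasing and taking up their own exosomes for all seven days. Our dose may exceed their output across the whole well, but theirs are released into narrow spaces between cells, where local concentrations can be high. These cells already migrate and come from the same tumour, so their vesicles may supply much of the same signal. The liposome and mock wells therefore contain exosomes too, and we would only be measuring the benefit of adding more.

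The medium pushes in the same direction. EGF, FGF and PDGF stimulate ERK and PI3K signalling, while Matrigel engages integrins, and these are likely routes for an exosomal effect. If they are already well driven, donor vesicles could enter normally and add little movement. With three independent preparations, a small increment would be hard to resolve. A positive result would be informative, but overlapping curves could mean either that exosomes are irrelevant or that the cells already have enough. I think that ambiguous outcome is at least as likely as a clear increase, and it could wrongly end the project.

We should therefore modify the experiment before letting it decide anything. Let us add recipients whose exosome release is reduced with GW4869, with and without donor exosomes and alongside matched vehicle, after a short pilot confirming a dose that lowers release without harming growth. If migration falls and donor vesicles restore it, we have good reason to continue. A flat result from supplementation alone would not justify dropping the idea.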